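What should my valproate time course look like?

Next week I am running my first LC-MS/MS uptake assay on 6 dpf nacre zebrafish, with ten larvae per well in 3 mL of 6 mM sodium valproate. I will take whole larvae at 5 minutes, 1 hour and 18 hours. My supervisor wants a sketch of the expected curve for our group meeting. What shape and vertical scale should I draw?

Whole-body drug levels reflect a balance between entry and removal, and in larvae with working livers and kidneys that balance can move even when the bath does not. The standard rise to a plateau leaves this out and can put your last point more than ten times too high.

Draw a hump on an axis running to about 200 µM. Valproate is mostly ionized, and you should expect internal levels of only about 1–3% of your bath. Put the points near 50, 150 and 50 µM. Use a dashed line between them, because the true peak time is unknown.

Label the sketch as provisional, since results are inconsistent across labs. You can test it by adding wells for 30 minutes, 3 hours and 8 hours and running the series on three days. Make your larval-matrix standards span tissue levels of 6–600 µM. Keep rinses short and identical, with a dip-and-wash control, as carryover of 1% of larval volume could match your overnight signal. If you do see a fall, check bath concentration, pH, larval condition and metabolites before naming a cause.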